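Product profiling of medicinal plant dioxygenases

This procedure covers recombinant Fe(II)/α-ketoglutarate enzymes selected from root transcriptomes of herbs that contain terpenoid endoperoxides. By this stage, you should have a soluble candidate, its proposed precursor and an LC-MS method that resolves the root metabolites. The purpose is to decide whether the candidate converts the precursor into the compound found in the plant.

1. Exclude chelators during purification, because the assay relies on iron that stays with the protein.
2. Mix enzyme, precursor, α-ketoglutarate and ascorbate in buffer, and add no iron. This choice matters most. A routine supplement leaves free Fe(II), which can isomerize an endoperoxide and make the correct candidate look wrong.
3. Give a duplicate 100 µM FeSO₄. The artifact is not widely documented, and this tube shows whether it affects your enzyme.
4. Stop both with acid-free solvent, since acid can also rearrange sensitive products. Adding EDTA now will not restore lost peroxide.
5. Align retention times with the root extract, because mass cannot separate isomers. Distrust an equal-mass peak that takes over in the duplicate. If the products agree, normal supplementation is fine.
6. If the unsupplemented enzyme is inactive, titrate iron to about one equivalent at most, which limits unbound metal. Choose the level by which product forms.
7. Prepare NMR material under the preserving condition, and seek chemical confirmation, since spectra reveal an O–O bond only indirectly.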